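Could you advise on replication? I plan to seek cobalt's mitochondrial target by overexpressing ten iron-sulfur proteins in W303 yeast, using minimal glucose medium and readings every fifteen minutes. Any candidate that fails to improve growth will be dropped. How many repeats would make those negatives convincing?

Your exclusions would all rest on one well-buffered background, and a factor that isn't limiting looks unimportant however often you measure it. A mutant protein can similarly seem stable in dilute solution, yet prove fragile when crowded. W303's probable mitochondrial reserve might make you drop the real target.

With copper, extra ferredoxin rescues BY4741, which has a defective Hap1 respiratory regulator, but not W303 or HAP1-repaired cells. Cobalt may differ, so first pilot a likely target against empty vector in both strains, with and without a dose that clearly slows growth. Avoid antioxidant mutants, which can cancel or invert rescue. Then run at least three independent experiments in whichever host shows protection. Before excluding an important candidate in W303, test a partial loss-of-function allele at a barely inhibitory dose.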